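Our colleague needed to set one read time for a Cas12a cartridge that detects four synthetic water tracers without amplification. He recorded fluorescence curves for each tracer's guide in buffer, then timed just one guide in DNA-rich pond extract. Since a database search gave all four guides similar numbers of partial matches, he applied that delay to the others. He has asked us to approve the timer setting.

The timer cannot be approved yet. Guides with equally frequent decoy sites can be slowed by severalfold different amounts, so a tracer could be missed. He should inspect the first eight spacer bases beside each PAM. Purine-rich, low-GC seeds generally suffer least, while pyrimidine-rich ones, particularly those full of uracil, suffer most. He should replace the latter with seeds having roughly five or more purines and little GC. This trend is unverified in pond DNA, so he must then time every guide in extract and set the timer by the slowest.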